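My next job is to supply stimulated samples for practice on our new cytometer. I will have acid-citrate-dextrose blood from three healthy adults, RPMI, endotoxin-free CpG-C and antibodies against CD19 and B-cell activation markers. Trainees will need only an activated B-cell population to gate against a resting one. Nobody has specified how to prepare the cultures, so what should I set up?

I would naturally stimulate diluted blood, which means using a reagent outside the purified cells where it made its name. Such a move can change the dominant response. At six hours in this blood, CpG-C can induce mostly IL-1/NF-κB genes and little interferon, although small molecules such as R848 induce interferon well. Laboratories disagree about this, so any interferon experiment would need its own check.

It may well happen in my tubes, but it can only mislead someone who needs interferon. The trainees need activated B cells, and TLR9 stimulation still provides those in blood.

I will dilute the blood 1:1 in RPMI and incubate paired tubes with and without CpG-C. Then I will stain, lyse the red cells, gate on CD19 and confirm the activation shift against each donor's resting tube.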